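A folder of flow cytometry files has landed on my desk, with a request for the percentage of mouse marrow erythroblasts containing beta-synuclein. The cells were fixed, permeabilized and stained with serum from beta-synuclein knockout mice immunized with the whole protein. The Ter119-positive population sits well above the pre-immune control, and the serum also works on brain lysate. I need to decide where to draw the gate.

Any gate would only count cells that bind serum. Erythroid cells are rich in alpha-synuclein, whereas I know beta-synuclein mainly from brain. The donor mice retained alpha-synuclein, yet that does not guarantee they made no antibodies recognizing it, and a bleed taken before immunization could not reveal them.

Roughly, beta's share of the fluorescence is T/(T + rP), with T and P the beta and alpha amounts and r the relative reactivity toward alpha. If T is tiny, weak cross-reactivity could produce my whole shift.

So my priority is to sort these erythroblasts and blot them beside brain for all three synucleins, starting with 25 µg of lysate and 2–8 ng standards. Knockout brains will identify the bands.

Since a blank blot cannot prove absence, I will also run identically stained wild-type, beta-null and alpha-null marrow. A shift that survives beta deletion and disappears with alpha belongs to alpha. I would then adsorb the serum against purified alpha-synuclein and revalidate it. I won't quote a percentage until some signal demonstrably depends on beta.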